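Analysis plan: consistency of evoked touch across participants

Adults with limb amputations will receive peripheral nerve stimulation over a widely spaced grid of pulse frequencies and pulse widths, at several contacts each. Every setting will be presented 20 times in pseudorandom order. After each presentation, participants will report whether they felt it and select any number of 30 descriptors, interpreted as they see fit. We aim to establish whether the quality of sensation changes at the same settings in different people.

The primary measure will be the between-person correlation of stimulus distances, each computed within one person's responses. People select different descriptors for the same stimulation while largely agreeing on which settings differ. With widely spaced settings, descriptor proportions can be expected to share less than a fifth of their variance between people, and distances most of theirs. Subtracting each descriptor's baseline would not close this gap, since a change carried by different words stays in different columns.

1. We will discard unfelt trials and any stimulus unfelt on more than a quarter of its presentations.
2. For each participant and contact, we will tabulate x(a,k), the proportion of felt presentations of stimulus a on which word k was selected. We will omit the optional consolidation of words by per-person principal component analysis retaining 95% of the variance.
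3. For every stimulus pair, we will calculate d(a,b) = √Σₖ(x(a,k) − x(b,k))². This value does not depend on which words carry the change.
4. We will divide each contact's distance matrix by its maximum and average the matrices within each participant.
5. For the n stimuli that two participants share, we will keep the n(n−1)/2 unique distances, leaving out the diagonal zeros, which would match automatically.
6. We will calculate Pearson's r between those distances for every participant pair, and between their word proportions for comparison.
7. Because one sharp split can supply much of the agreement, we will compare both measures with shuffled stimulus labels, overall and within clusters such as low and high frequencies.

If words agree equally well, either measure will serve. If neither exceeds chance, we will examine split-half reliability before inferring disagreement. Where distances outperform words and chance only overall, we will report a shared split. Where they also do so within clusters, we will report shared fine structure in where sensation changes.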